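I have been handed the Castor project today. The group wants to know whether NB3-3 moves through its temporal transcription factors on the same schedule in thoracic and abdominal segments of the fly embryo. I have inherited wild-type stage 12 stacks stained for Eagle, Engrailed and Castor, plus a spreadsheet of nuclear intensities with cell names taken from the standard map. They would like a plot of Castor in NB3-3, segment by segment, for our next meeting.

My plot only means something if I measure the same cell throughout, and the map cannot guarantee that. It lists four Eagle-positive cells, which suits the abdomen, but the stage 12 thorax has five. The extra one, provisionally NB3-4, sits in row three, column three, with NB3-3 one place lateral. The spreadsheet's thoracic entries may well be NB3-4, so a difference between lineages could pass for a difference in timing.

Eagle and Engrailed cannot settle this, and neither could Runt. I need new embryos stained for Msh.

1. I will stain for Eagle, Msh, Engrailed and Castor, adding Deadpan to exclude progeny if I can get a fifth channel. Msh stays whatever happens.
2. I will use stage 12 embryos with delamination complete, leaving out gnathal and terminal segments. Older embryos would confuse my counts, because thoracic NB7-3 and NB6-4 die around stages 13 to 15.
3. I will set aside those two posterior, Engrailed-positive cells, noting that my totals include the abdominal NB6-4 glioblast. That should leave three thoracic candidates and two abdominal ones.
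4. I will call the Msh-negative candidate NB3-3. Its Msh-positive medial neighbour in the thorax is NB3-4, and the Msh-positive anterolateral cell is NB2-4.
5. In a parallel batch, I will confirm that NB3-3 has Ems and lacks Eyeless, which NB3-4 expresses.
6. I will check that each abdomen has no neuroblast with both Eagle and Msh medial to NB3-3. Wherever a thoracic total is four, I will hunt for a missed or merged nucleus.

The evidence for the fifth cell is thin, so I will tally by hand how often I see all five. I will also store markers beside every name, since NB3-4 means different things on different maps. After that I can measure Castor in the Msh-negative cells and make the plot.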